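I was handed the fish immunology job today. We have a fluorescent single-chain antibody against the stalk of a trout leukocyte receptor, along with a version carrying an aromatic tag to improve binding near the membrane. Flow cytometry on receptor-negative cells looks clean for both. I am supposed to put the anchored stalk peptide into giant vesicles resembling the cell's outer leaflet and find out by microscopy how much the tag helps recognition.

What would a bright vesicle actually tell me? The tag likes membranes, so it might hold the antibody there with no stalk involved. The flow data cannot settle that. Cells wear a glycocalyx, which probably keeps the tag away, whereas my vesicles would be exposed. I am tempted to count on cholesterol to seal the bilayer, but it encourages this sticking, probably because its small headgroup leaves hydrophobic patches accessible. Phosphatidylethanolamine does likewise. I need realistic lipids with a polymer layer over them.

First I'll prepare mixtures with x mol% DSPE-PEG2000, running x from 0 to 5. POPC and cholesterol each get 0.4(100−x) mol%, and sphingomyelin gets 0.2(100−x). A trace of lipid dye comes out of the POPC share.

The deciding experiment has no peptide in it. I'll add tagged antibody at working strength, say 250 nM for 15 minutes, and image at least 20 vesicles per condition through the equator. Membrane intensity over background gives my score, with 1 meaning nothing detectable. I'll keep the least PEG that lowers the tagged antibody to the untagged baseline. My guess is 3 mol%, but the supporting evidence covers only two aromatic versions of a single Fab, so my titration decides. If uncoated vesicles are already clean, I may not need PEG. Any new lipid recipe gets its own series.

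Next I'll mix anchored stalk peptide into the lipids in organic solvent, one per 250 lipids, and electroform. Both antibodies go onto coated vesicles with intact stalk, no stalk, or stalk with alanines at the critical contacts. Only the first should light up, and cells with and without receptor should agree.

I also want stalk-bearing POPC vesicles with about 5 mol% PEG-lipid as a positive control. Untagged antibody might bind those yet miss the stalk in a thicker, stiffer cholesterol-rich bilayer, so that alone wouldn't mean failed incorporation.

I won't report these values as cellular affinities. If anyone wants the tag's intrinsic lipid affinity, I'll measure that separately without PEG.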